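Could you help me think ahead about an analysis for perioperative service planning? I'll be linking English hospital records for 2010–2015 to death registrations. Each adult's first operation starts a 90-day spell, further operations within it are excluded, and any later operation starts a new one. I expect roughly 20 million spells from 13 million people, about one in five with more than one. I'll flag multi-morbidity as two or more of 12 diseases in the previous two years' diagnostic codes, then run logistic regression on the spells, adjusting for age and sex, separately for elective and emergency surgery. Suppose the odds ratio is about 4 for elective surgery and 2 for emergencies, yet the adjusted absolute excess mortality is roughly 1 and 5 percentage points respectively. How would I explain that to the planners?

The two measures differ because the starting risks differ. Working backwards from your figures, elective mortality would be roughly 0.3% without multi-morbidity and 1.3% with it, while emergency mortality would be roughly 5.6% and 10.6%.

Counting some people repeatedly could make the confidence intervals a little too narrow, but with 13 million people averaging about 1.5 spells each, allowing for that would barely affect the precision that matters here. Nor does it distort the planning question: the spells don't overlap, each death counts once, and returning patients are part of the workload. Just describe the risks as per spell.

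I would tell the planners: "Allowing for age and sex, multi-morbidity is associated with about four times the odds of dying within 90 days of elective surgery, and twice the odds after emergency surgery. Because emergencies are much riskier to begin with, this means about 10 extra deaths per 1,000 elective spells in multi-morbid patients, against 50 per 1,000 emergency spells. The excess per operation is therefore five times greater in emergencies."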